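Soybean agglutinin sticks to sugar chains tipped with GalNAc, unless fucose has been added beside the tip. Plant engineers can therefore mistake lost binding for complete fucose addition, although chains with no GalNAc escape binding too. A test that treats wanted and unwanted material alike overcounts the wanted kind.

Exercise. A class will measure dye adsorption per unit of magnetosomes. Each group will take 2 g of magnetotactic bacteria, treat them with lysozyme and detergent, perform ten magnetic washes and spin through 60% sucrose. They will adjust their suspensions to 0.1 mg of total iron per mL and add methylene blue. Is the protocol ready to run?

Solution. The iron assay also treats wanted and unwanted material alike. Free magnetosomes match the finished sugar chains, and unlysed bacteria match the chains without GalNAc. Groups will probably have fewer particles than they think, and the worst lysis may look like the best harvest.

The protocol needs changing. Intact cells can remain after both washing and cushion, and only around 25–45% of their iron may be magnetite. With 90% lysis, a mass balance puts the excess as high as 25–45%. Substitute 20 minutes of chilled, pulsed sonication, and have each group count stained cells before and after, aiming for 99% lysis. Confirm by electron microscopy that the products are cell-free before adjusting concentrations.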